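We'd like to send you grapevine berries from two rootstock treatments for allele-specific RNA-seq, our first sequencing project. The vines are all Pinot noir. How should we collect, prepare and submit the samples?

I'd send six biological replicates per rootstock, snap-frozen in the vineyard and shipped on dry ice. Pinot noir is highly heterozygous, so it suits allele-specific work, but check that all the vines are the same clone, since clonal differences could masquerade as rootstock effects.

Make each replicate about 20 to 30 healthy berries from several bunches on its own vine or small group of vines, spread across your field blocks. Keep sun exposure consistent and avoid vines with virus symptoms. Rootstocks can shift ripening, so match developmental stage and record Brix on neighbouring berries.

Collect within an hour or two in the morning, with each picker alternating between treatments, because expression changes through the day. A gene's two alleles can respond differently even within that window, so finishing one rootstock first could create a false rootstock effect on their ratio. Note the time and order as you go, so the analysis can adjust for them.

Snip berries off, remove the pedicels and freeze immediately in liquid nitrogen, then transfer to prechilled tubes with freezer-proof labels, letting the nitrogen evaporate before capping. Decide beforehand whether you want whole berries, skin or flesh. I'd use skin and flesh together, quickly removing seeds just before freezing. Store at minus 80°C, never let them thaw, and keep half as a backup. Dry ice will do in the field if nitrogen is impractical.

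If you extract the RNA yourselves, grind under liquid nitrogen and use a CTAB method or a kit suited to sugars and polyphenols, such as Sigma's Spectrum, followed by DNase. Plain TRIzol does poorly on berries, and it's worth practising on spares. Aim for 1 µg at 25 ng/µl or more, RIN 7 or above, and 260/230 above 1.8.

Request stranded poly(A) libraries with 150-base paired reads and about 40 million pairs per sample, since only reads covering heterozygous sites distinguish alleles. Include young leaves for roughly 30-fold DNA sequencing to identify those sites independently.

Before shipping, confirm with us the delivery date, who is extracting, and any plant health paperwork. Send overnight early in the week on 5 to 10 kg of dry ice, with a sheet listing tube ID, rootstock, clone, vine, block, row position, tissue, picker, collection time and order, and Brix.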